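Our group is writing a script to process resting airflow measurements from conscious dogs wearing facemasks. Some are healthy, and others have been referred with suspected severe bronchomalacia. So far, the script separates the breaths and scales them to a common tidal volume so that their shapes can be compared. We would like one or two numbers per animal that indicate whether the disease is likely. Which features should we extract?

Measure how much of expiratory time is spent at low flow, using breaths that have not been resampled by volume. Severe collapse can cause rapid emptying followed by a long, nearly flat tail. Comparing shapes by volume squeezes that tail away, often leaving no telltale scoop.

Have the script correct the zero offset and keep five to ten consistent breaths. Expiratory duration, Te, must extend to the next sustained inspiration, since stopping at a noisy zero crossing truncates the tail.

Your first feature is (Te − t25) / Te, where t25 is the time from expiratory onset until flow, having peaked, falls below 25% of that peak. Your second is 100 × ∫V(t)dt / (tidal volume × Te), integrating the unexhaled volume V(t) through expiration.

Output medians, marking animals above 0.14 on the first or at or below 31% on the second. Save flow-time and volume-time plots to check repeatability, leaks, pauses and disagreements. The thresholds rest on limited evidence, mainly from small dogs, so test them against blinded bronchoscopy. Normal values cannot rule collapse out.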